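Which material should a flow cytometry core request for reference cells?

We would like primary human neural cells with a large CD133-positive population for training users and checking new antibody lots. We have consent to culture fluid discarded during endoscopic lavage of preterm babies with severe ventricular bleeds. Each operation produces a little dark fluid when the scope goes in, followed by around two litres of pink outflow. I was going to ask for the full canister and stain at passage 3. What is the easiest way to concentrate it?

Best answer: Request that early dark fluid instead. Have the surgeon draw it into its own syringe before irrigation begins, then pellet it at 370 × g for 10 minutes and culture it with no outflow added.

Your reference needs a high proportion of positive cells. Undiluted bloody cerebrospinal fluid typically gives a positive majority at passage 3, whereas washings give nearer a quarter, despite their volume. A mixed canister would probably weaken your control. Evidence is limited and donors differ, so stain separately grown fractions from the same baby before adopting a stock.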